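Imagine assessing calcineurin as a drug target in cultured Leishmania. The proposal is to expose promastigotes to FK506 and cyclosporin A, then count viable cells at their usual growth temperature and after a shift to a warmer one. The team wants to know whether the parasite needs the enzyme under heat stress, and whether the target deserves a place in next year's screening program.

The essential step is to compare parasites lacking calcineurin with their parent before rejecting the target.

A small change in cell count under a drug permits two readings: the enzyme matters little, or the treatment does not reproduce its loss. Agreement between two drugs cannot exclude the second. In a tolerant strain of the fungus Cryptococcus gattii, both drugs modestly impair growth on agar at 37°C, while deletion clearly impairs it, although the difference is less firm for cyclosporin A. That is grounds for checking Leishmania, where the same gap cannot be assumed.

Separating the readings requires removing the enzyme genetically. Make two independent, verified deletion lines, if they are viable, and count them beside the parent at both temperatures. Since the fungal strain's dependence differs between agar and liquid, compare plated and liquid growth where feasible.

It follows that a drug can replace deletion only if it brings the parent to the untreated mutants' level without harming the mutants further.

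Keep calcineurin in next year's program until the genetic comparison is done.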